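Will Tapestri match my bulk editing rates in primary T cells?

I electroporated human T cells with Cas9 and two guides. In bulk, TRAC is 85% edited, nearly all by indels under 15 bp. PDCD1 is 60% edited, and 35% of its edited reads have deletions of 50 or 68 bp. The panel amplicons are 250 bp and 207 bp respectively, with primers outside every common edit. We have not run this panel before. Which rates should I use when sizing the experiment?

Droplet sequencing of short amplicons can miss many deletions larger than about 40 bp, including ones that leave both primer sites untouched. Use 85% for TRAC, but about 39% for PDCD1.

Your PDCD1 deletions reduce the amplicon to 157 and 139 bp. You might expect smaller products to amplify better, but panels normally span about 190–295 bp, and fragments under roughly 170 bp may not collect enough reads per cell to be called.

Call the bulk edited fraction E and the proportion of edits with long deletions L. Then E × (1 − L) gives 0.60 × 0.65 = 39% when missed alleles count as wild type. Excluding them instead gives 0.39 / (1 − E × L), about 49%. Budget on the lower value. TRAC has almost no long deletions and needs no adjustment.

This has not been shown across many loci, so pilot both assays on one cell preparation and compare allele rates and indel sizes at each target. Good sensitivity on control clones with different edits will not settle it. If your long deletions appear at their bulk frequencies, use 60%. Otherwise, be wary of PDCD1 zygosity calls as well.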